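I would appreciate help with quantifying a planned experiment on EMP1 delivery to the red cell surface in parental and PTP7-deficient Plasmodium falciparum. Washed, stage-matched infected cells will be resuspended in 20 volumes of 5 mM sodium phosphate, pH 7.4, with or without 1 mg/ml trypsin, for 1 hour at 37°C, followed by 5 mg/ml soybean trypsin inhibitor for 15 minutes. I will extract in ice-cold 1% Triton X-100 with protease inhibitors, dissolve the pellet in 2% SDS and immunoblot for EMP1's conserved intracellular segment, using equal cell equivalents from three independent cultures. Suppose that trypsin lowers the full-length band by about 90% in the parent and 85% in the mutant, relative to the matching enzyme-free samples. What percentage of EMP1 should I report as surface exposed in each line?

Loss of the full-length band measures surface exposure only if the red cell membrane keeps trypsin out. Your buffer, 5 mM sodium phosphate without added salt, is roughly 10–15 mOsm, against about 290 mOsm for an isotonic medium. In 20 volumes of it, the cells will lyse within minutes, much as they do in a standard ghost preparation.

Trypsin will then have an hour to reach internal EMP1, including the pool at Maurer's clefts. The conserved segment that your antibody recognises faces the host cytoplasm, so it will be digested too. Even a mutant that delivered no EMP1 to the surface could therefore lose most of its band. The enzyme-free samples cannot correct for this, and adding inhibitor afterwards comes too late. The 90% and 85% reflect digestion in lysed cells, and their similarity does not show that PTP7 is dispensable for delivery.

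Repeat the digestion in isotonic PBS, keeping the inhibitor and extraction steps. Check that little haemoglobin is released and that an internal trypsin-sensitive protein, such as spectrin or SBP1, stays intact. Surface EMP1 should then yield shorter, protected fragments containing the intracellular segment, while internal EMP1 remains full length. Compare those fragments with total EMP1 signal in each lane, remembering that this estimate covers the Triton-insoluble pool.

You cannot report a surface-exposed percentage for either line from the experiment as planned.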